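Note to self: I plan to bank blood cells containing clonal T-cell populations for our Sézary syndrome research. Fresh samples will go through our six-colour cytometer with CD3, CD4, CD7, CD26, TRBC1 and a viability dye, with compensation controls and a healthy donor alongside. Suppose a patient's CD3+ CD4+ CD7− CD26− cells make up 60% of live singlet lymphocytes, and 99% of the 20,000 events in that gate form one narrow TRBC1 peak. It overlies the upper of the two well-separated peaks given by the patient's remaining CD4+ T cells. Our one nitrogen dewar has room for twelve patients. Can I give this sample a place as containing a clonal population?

A polyclonal T-cell population contains a substantial share of both TRBC1-positive and TRBC1-negative cells, because each cell uses one of the two beta-chain constant regions. Your 99% in one peak is far outside that mixture, and with 20,000 events, sampling error is negligible. What matters is whether the staining could have manufactured the uniformity.

Antibodies to CD3 and TRBC1 bind the same receptor complex, so they could hinder each other or promote its internalisation. Sézary cells can also express less surface receptor to begin with. Those effects would make cells look dim or falsely negative, however, and yours overlie the positive peak. The remaining CD4+ cells met the same antibodies in the same tube and still resolved into two populations.

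False brightness could come from dead cells binding antibody, from doublets, or from another fluorochrome spilling into the TRBC1 channel. You have fresh cells gated as live singlets, with compensation controls. Spillover from CD3 or CD4 would also lift the internal TRBC1-negative cells, while CD7, CD26 and the viability dye contribute little signal in this gate. Added background would in any case be very unlikely to merge two well-separated populations into one narrow peak exactly where true positives lie.

The gate itself could collect reactive cells, since some lose CD7 and CD26, but that loss does not select for a constant region, so polyclonal reactive cells would remain bimodal. Small clones of uncertain significance also occur, but one making up 60% of lymphocytes with this phenotype fits Sézary involvement much better, and your criterion for banking is clonality.

There is very little risk of wasting a place on a polyclonal sample. Yes, bank it as planned.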